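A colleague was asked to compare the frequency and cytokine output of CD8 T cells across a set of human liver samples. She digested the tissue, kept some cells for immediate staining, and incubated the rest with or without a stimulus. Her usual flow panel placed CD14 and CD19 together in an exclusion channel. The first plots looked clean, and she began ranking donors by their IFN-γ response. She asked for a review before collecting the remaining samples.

That ranking could make a strongly responding donor look weak, and the CD8 frequencies could be too low. Some single liver CD8 T cells bear CD14, apparently obtained from myeloid cells, and they are especially good cytokine producers. They typically make up somewhat under a tenth of the population but can approach half. Her exclusion therefore penalises donors unequally, and no fixed correction will repair it.

The essential change is to give CD14 a separate detector with little spillover spread. She should keep CD19 in the dump, adding CD66b if desired. HLA-DR, CD36, TLR2 and TLR4 are unsuitable replacements because the same T cells carry them. She should block Fc receptors and preferably use an Fc-silenced recombinant CD14 antibody.

Next she should gate lymphocytes by scatter, strict singlets, live cells, and CD45-positive, dump-negative, CD3-positive, CD8-positive events. CD56-positive T cells stay in, while CD4-positive cells can go if a channel is free. Only then should she display CD14 against a fluorescence-minus-one control and report the total alongside both subsets.

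For each donor, she needs the CD14-positive fraction f and the responding proportions p and q in the positive and negative subsets. The total response is fp + (1 − f)q. A dump loses fraction f of the cells and understates the response by f(p − q). She should measure f on freshly stained cells, since culture can raise it, and show unstimulated cytokine values so that constitutive production remains visible.

To guard against doublets, she should confirm that both subsets match in size, CD45 and T-cell receptor staining, ideally with imaging. Paired blood should contain very few such cells.

Other laboratories have had mixed results, so her loss may prove small. She should find out locally, recording donor age, dissociation method and any freezing, before trusting the earlier ranking.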